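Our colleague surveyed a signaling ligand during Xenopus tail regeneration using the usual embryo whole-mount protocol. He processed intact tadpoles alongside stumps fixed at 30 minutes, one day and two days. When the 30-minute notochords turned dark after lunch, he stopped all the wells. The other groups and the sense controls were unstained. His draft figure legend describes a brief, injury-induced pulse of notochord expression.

Repeat the staining with conditions tuned to the one- and two-day stumps. They should receive a 15-minute proteinase K digestion, washes lasting 10 minutes apiece in PBS with 0.2% Tween, and around 24 hours of BM Purple with levamisole. Titrate the enzyme on spare healed tails so that the regenerating tip stays intact, and cut development short if the sense wells darken.

The reason is that his pulse coincides exactly with the period when the notochord is open to reagents. It is enclosed before amputation and covered again within a day. By letting the easiest sample decide when to stop, he may have missed expression in all the others. Clean sense controls say nothing about whether probe got inside.

He should also cut some intact tails after fixation. If those notochords stain specifically, the transcript preceded the wound.

The longer schedule has only narrow, qualitative backing and does not make intensities comparable between days. The legend should claim a pulse only if a reporter or hybridization performed on sections confirms it.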